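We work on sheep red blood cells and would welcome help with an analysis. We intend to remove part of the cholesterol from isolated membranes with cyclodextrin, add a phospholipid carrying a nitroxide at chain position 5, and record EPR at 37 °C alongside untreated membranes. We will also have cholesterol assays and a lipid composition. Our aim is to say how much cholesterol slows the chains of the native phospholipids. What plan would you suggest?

Plan to estimate the native lipids' motion separately, because your spectra report on the label. In simulated fluid DPPC, 30 mol% cholesterol slows a carbon-5 nitroxide about twofold. The host segment becomes much more ordered, but its axis's effective correlation time barely moves. This rests on one force field, and results differ between labs. It also isn't established for unsaturated lipids, other cholesterol levels or real membranes, so you need to check your case.

1. Build all-atom bilayers approximating your lipid composition, with the probe included. Simulate them at 37 °C without cholesterol and at your two assayed levels, making independent runs of each.

2. Choose matching axes, since the answer depends on which you follow. For the probe, use the cross product of the two N–C bonds. For the unlabelled lipids, use that of the two C–H bonds at a carbon-5 methylene. Normalise each to a unit vector u.

3. Calculate C(t) = ⟨P2(u(0)·u(t))⟩ across molecules and time origins, where P2(x) = (3x² − 1)/2. Run longer if it has no plateau.

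4. Fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Record the order S and the effective time wτ1 + (1 − w)τ2 separately.

5. Divide the untreated model's time by the depleted model's, once for the probe and once for the host, with errors from the independent runs. This is the deciding comparison. Agreement in order doesn't replace it, and one probe-to-host conversion may not suit both cholesterol levels.

6. Predict spectra from the trajectories, confirm that their shapes converge, and compare them with yours. Broadening alone won't demonstrate slowing, since order also contributes. NMR relaxation is worth trying as a test of the host's simulated C–H dynamics.

If the two ratios agree within small errors, report that the probe tracks the lipids' relative change in your model, noting that it omits membrane proteins. If they differ beyond error, or are too uncertain to compare, publish the EPR change as the probe's only.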